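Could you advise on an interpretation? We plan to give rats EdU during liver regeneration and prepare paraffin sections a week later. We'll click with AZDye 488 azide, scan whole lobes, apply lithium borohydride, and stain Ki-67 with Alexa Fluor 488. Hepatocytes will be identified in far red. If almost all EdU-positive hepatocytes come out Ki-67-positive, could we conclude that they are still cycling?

Your inference rests on a chemical step abolishing one signal before you collect another. The small feature that an assay detects often tolerates more than we expect. Microbiologists may avoid formaldehyde for fear of ruining antibody binding to bacterial capsules, yet a loose capsule can stain strongly after fixation, probably because it has been fastened in place.

For them, survival is useful. For you, dye surviving borohydride would mean that EdU nuclei supply their own apparent Ki-67, so resting hepatocytes would look as though they were cycling.

That is what happens in mouse paraffin sections, where clicked AZDye 488 stays bright after two treatments while similar antibody dyes bleach. The cause isn't known, and I'd suspect it in rat too, so that result alone wouldn't support your conclusion. Take an adjacent section through everything except the Ki-67 antibody. The share of EdU nuclei crossing your threshold will estimate the false-positive rate.

Better still, keep green for EdU after clicking and give Ki-67 a separate channel. If you can't, image Ki-67, bleach it, confirm the loss and only then click, as earlier borohydride doesn't noticeably weaken EdU detection.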